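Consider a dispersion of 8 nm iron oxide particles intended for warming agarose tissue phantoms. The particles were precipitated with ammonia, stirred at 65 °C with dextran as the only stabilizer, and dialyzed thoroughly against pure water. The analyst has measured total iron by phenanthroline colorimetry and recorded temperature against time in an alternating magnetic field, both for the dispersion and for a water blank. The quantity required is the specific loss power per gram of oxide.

An iron assay overstates the mass that heats when warm citric acid has etched particles into complexes and ultrasmall fragments. Such fluids need their magnetic mass measured by magnetometry. This dispersion was stabilized with dextran alone, so essentially all its iron should be in magnetic cores, and the ordinary calculation applies.

Multiply the sample heat capacity by dT/dt, corrected for the blank and heat loss, to obtain the power P. The oxide mass is the iron concentration times the heated volume, divided by 0.70. Report P divided by this mass in grams, stating field amplitude and frequency.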